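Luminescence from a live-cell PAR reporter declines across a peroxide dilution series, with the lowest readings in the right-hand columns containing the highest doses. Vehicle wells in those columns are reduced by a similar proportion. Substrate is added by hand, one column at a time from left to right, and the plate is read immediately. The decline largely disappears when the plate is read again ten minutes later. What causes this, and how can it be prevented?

The likeliest cause is unequal substrate equilibration. Substrate takes several minutes to enter live cells and produce steady light, so the right-hand columns, filled last, are read while their signal is still rising. The matching drop in vehicle wells and the recovery ten minutes later both point to timing rather than peroxide toxicity.

Add substrate to the whole plate 15 to 20 minutes before treatment, confirm a stable baseline, then add peroxide and read kinetically. This order matters because PAR is transient, and waiting for substrate after damage could miss the peak. Use prewarmed solutions and keep the plate at a constant temperature. If substrate must go in last, use an injector or match your pipetting order and pace to the reader so that every well has the same delay.

To confirm the cause, add substrate from right to left on an untreated plate. The gradient should reverse. If it stays put, look for uneven temperature.

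In future runs, distribute doses across columns so that dose is independent of position, keep vehicle wells in each column, and normalize each well to its own baseline. For the existing data, use the later read, normalized to vehicle in the same column, bearing in mind that it may underestimate an early response.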